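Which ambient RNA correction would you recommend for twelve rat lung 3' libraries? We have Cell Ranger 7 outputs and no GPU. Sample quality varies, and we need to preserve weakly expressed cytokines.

I'd use SoupX, run separately on each library's raw and filtered matrices. It takes minutes on a CPU and is fairly conservative, which suits weak cytokines.

Supply broad clusters, run autoEstCont, then adjustCounts with roundToInt = TRUE. Let each library have its own estimate, and inspect any above about 20% before correcting, since empty droplets called as cells can inflate it. If calls far exceed expected recovery, with a low-UMI peak lacking its own markers (check for neutrophils), try `--force-cells` about 20% above expected, trim the remaining peak and re-estimate.

Check that Sftpc, Scgb1a1 and haemoglobin fall in immune cells while cytokines persist in their expected sources. If estimation fails despite sound cell calls, use those genes to estimate contamination manually.

CellBender is the fallback for heavy contamination, though slow without a GPU. Whichever you choose, use it for all twelve.

Keep the original counts and run key pseudobulk comparisons both ways, since an effect that tracks contamination deserves suspicion.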